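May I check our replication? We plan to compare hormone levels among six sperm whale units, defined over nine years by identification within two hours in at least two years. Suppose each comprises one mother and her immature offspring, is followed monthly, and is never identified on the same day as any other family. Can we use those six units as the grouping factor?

A long record with permanent links does raise a question, because occasional contacts can build up until separate groups appear to be one. In sperm whales, this can lump merging units or matrilines that often live apart, leaving you with too few groups and mixed membership.

That requires encounters between families, though, and yours have none. Whales never identified on the same day cannot supply the shared sightings needed to link them, however many years you pool. Each unit also contains only one matriline. Apply the usual rule to the full record, keep the six units, and nest repeated samples within whales and whales within units.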